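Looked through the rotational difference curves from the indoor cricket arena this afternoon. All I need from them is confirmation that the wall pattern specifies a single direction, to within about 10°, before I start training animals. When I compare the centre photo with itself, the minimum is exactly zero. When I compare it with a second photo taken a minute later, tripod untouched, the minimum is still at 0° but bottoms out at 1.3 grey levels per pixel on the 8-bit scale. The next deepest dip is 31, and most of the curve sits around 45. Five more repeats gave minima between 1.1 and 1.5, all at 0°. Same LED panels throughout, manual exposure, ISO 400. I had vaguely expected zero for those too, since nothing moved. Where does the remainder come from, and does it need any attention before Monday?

The remainder is ordinary camera noise, and it needs no attention before Monday. A photo compared with itself gives exactly zero because the noise is identical in both copies. Separate exposures catch slightly different numbers of photons at each pixel, with a little readout noise and perhaps JPEG compression on top. Because you take absolute or squared differences, those fluctuations can't cancel, and 1.3 grey levels is entirely plausible at ISO 400.

What matters is the separation between the true match and its nearest rival. Yours is about 30 grey levels, while the minimum varies by only 0.4 across repeats, and all six comparisons land at 0°. From the centre of the arena, the pattern specifies a single direction, with repeatability comfortably inside your 10° requirement.

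Save one curve and the camera settings for your methods, note the 1.1 to 1.5 range as the noise floor, and go ahead with training.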